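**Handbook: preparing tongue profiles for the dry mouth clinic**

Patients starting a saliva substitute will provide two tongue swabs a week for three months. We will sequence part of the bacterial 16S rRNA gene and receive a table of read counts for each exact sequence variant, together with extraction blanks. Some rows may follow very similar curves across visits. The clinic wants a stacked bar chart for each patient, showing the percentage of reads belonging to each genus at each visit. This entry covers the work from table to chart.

Use the ordinary sum by genus.

Similar curves cause trouble when they are used to decide which variants belong to one organism. A genome often holds several slightly different 16S copies, which makes that shortcut attractive. On the human tongue, however, some variants from different families rise and fall almost in unison, and joining them would very likely count two organisms as one. An organism count therefore calls for a search of whole genomes before any merging.

The clinic has asked for read percentages by genus. Two Veillonella variants contribute the same total whether they come from one cell or from separate strains, so the chart needs no such search.

1. Apply the usual quality filters and review the blanks, because shallow or contaminated samples distort percentages.
2. Classify each variant against the Human Oral Microbiome Database. Use one release throughout so that names stay consistent between visits.
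3. Within each sample, add the counts of variants assigned to the same genus. Grouping follows the name, so a Haemophilus row and a Neisseria row go into their own totals however alike their curves are.
4. Put variants without a genus assignment in an unclassified group. Dropping them would inflate the other shares.
5. Divide each total by the sample's retained reads and multiply by 100. This puts samples sequenced to different depths on a common scale.
6. Draw the bars in visit order with a fixed color for each genus, so that the clinic can compare patients easily.
7. Label the axis "percentage of 16S reads." Bacteria differ in how many copies of the gene they carry, so read shares differ from cell shares.

Send the charts and the genus table to the clinic.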